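A qPCR ratio detects only breaks or deletions that interrupt its amplicons, so any assay that lets one region stand for a whole viral genome or construct is at risk when breakpoints vary. In cervical human papillomavirus (HPV) infections, the usual E2 to E6/E7 ratio misses about a quarter of integrations. Most of these missed viruses break outside E2, leave the ratio normal and are wrongly called episomal. Measuring five regions from E1 through L1 cuts the misses to under a tenth, with almost no loss of specificity.

1. Measure E1, E2, E4/E5, L2 and L1, each against E6/E7. This takes six reactions instead of two. Amplicons of 1–2 kb that together span E1 through L1 are workable, with genotype-specific primers, hydrolysis probes and separate standard curves. Short amplicons leave gaps and are not known to give the same gain.

2. Call integration if any one ratio drops. A workable cutoff is 0.9. You can label 0.1–0.9 as mixed and below 0.1 as integrated, but that second boundary is not validated.

3. Check the panel on about ten replicates of intact HPV plasmid in human DNA, a known integrant such as SiHa, and 30–50 of your own samples with normal E2 ratios. If intact controls fall below 0.9, fix amplification or reset the cutoff first. Confirm a few repeatable drops outside E2 by junction sequencing.

4. Flag negative results at high viral load. About a tenth of viral copies must be disrupted to reach the cutoff, so abundant intact copies can hide an integrant. Above roughly 40 copies per cell, the panel still misses about a quarter of integrations, and E2 alone misses over half.

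5. Do not dismiss a positive ratio after one failed search for a junction. Ligation-mediated junction PCR is less repeatable on stored samples than the ratios are. Repeating it and trying another restriction enzyme, such as Csp6I in place of TaqI and Sau3AI, recovers some missed junctions.

The gain holds for cervical brushings from women with a persistent, single-genotype infection, mostly HPV16 or HPV18, and abnormal cytology. A negative result does not exclude a lesion. Performance is not established for fixed or degraded DNA, multiple genotypes, general screening or invasive cancer. In those settings, or with another virus or construct, validate a panel against junction sequencing before relying on it. If you have measured only E2, report a normal ratio as "no E2 disruption detected", and measure the other four regions before calling the sample presumed episomal.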